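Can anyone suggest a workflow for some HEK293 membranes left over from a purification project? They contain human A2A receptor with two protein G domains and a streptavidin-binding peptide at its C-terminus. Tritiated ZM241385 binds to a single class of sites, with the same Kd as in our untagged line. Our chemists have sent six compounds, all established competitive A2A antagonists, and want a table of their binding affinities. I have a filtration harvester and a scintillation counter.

Antagonist binding reports on the receptor's ligand pocket and does not require coupling to a G protein. That is why A2A with this cassette on its tail can bind antagonists normally while being an order of magnitude or more less sensitive to agonist in a cAMP assay. Anyone studying agonist responses should use the N-terminal version and check its full response curve against untagged receptor at similar expression.

Your compounds are all antagonists, and the chemists want only affinities. The signalling step plays no part in that measurement, and your matching Kd is the relevant control. Use the membranes in an ordinary competition assay.

1. Thaw the membranes and treat them with adenosine deaminase to remove endogenous adenosine, which would compete for the site.
2. Choose a radioligand concentration near its Kd. Use little enough membrane that less than 10% of the added radioactivity is bound.
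3. Prepare about ten concentrations of each compound, spanning at least a hundredfold on either side of its expected IC50. Keep the solvent concentration constant.
4. Include wells without competitor for total binding, and wells with an excess of a chemically different unlabelled antagonist for nonspecific binding.
5. Incubate to equilibrium in the buffer and at the temperature used for your Kd measurement. Confirm that a longer incubation gives the same answer for the tightest binder.
6. Filter rapidly through glass fibre, wash with ice-cold buffer and count.
7. Subtract nonspecific binding and fit a one-site competition curve to obtain each IC50. The slope should be near one in magnitude.
8. Calculate Ki = IC50/(1 + [L]/Kd), where [L] is the free radioligand concentration. With [L] equal to Kd, Ki is half the IC50.

Repeat on three separate days, and report the mean pKi with its spread, stating which construct supplied the membranes.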